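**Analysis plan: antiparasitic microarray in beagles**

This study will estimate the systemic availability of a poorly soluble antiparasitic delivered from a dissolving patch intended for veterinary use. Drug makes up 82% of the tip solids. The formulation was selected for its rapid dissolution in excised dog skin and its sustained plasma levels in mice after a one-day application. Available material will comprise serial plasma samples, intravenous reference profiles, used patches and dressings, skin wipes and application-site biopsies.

**Rationale.** Wear duration will be determined in live dogs before availability is reported. Tips of this kind may detach far more slowly in a larger animal than in soaked tissue or rodents, and premature removal can eliminate most of the depot. This concern rests on limited minipig evidence and will be tested here for dogs.

**Primary decision.** Animals will be allocated to 24, 48 or 96 hours of wear, and groups will be analyzed separately. We will select the shortest tolerated duration showing absent tips on microscopy, a plateau in recovered drug and continued exposure after removal. If none qualifies, insertion depth will be imaged and longer wear considered.

**Sampling.** Plasma will be collected just before removal, repeatedly that day, daily for seven days and weekly thereafter. The assay will accommodate delivery ranging from less than 1% to roughly 60%.

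**Estimation.** Availability will equal the area under the plasma curve per milligram loaded, divided by the corresponding area per milligram given intravenously. Biopsies will be assayed for unabsorbed drug. The difference between loaded and recovered drug will be reported solely as a maximum.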